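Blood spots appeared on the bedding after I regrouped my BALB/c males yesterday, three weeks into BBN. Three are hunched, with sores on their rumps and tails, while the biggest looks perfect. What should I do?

Separate them now, because this is almost certainly fighting. Rump and tail wounds the day after regrouping are typical, and the big, unmarked male is the likely aggressor. Three weeks is very early for BBN tumors to bleed.

Put him in his own cage and ask the vet to see the three injured mice today, since hunching suggests significant pain, dehydration or infection. House them singly for now, or with their original cagemates if they settle peacefully. Check any other cages you regrouped as well.

Weigh each mouse and part the fur over the back, belly and genitals, as bites are often worse than they look. Look particularly for a swollen penis or a firm, full bladder, because a male that can't urinate is an emergency. Clean shallow wounds with saline or dilute chlorhexidine, put wet food on the floor, and warm half the cage. Ask about pain relief and whether antibiotics are needed. Buprenorphine is a sensible choice because NSAIDs can affect bladder carcinogenesis. Deep or extensive wounds, urinary obstruction, or a cold, unresponsive mouse will usually mean euthanasia.

Recheck twice daily for the next few days, with white paper bedding so that fresh blood shows. They should be brighter within a day or two, with dry scabs forming. If spotting continues after the wounds have dried, collect urine onto clean film and dipstick it, and have the vet look for genital injury, infection or stones if it is positive.

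For the rest of the study, avoid mixing adult BALB/c males, and don't return the aggressor. Keep stable groups of about three, formed at weaning if possible, and randomize by cage. At cage changes, carry over some dry nesting material, which reduces fighting, but leave the soiled litter behind. Record the injuries, drugs, housing changes and any break in BBN so that you can account for them in the analysis.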